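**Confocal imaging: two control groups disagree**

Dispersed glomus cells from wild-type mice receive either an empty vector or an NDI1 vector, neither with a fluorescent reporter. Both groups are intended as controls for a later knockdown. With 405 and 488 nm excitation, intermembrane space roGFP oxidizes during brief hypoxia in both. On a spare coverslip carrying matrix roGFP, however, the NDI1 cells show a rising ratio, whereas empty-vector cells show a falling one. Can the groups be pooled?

**Likely cause:** NDI1 can reverse the matrix response even when complex I is intact. It faces the matrix and probably leaks electrons there when hypoxia causes reduced ubiquinone to build up. Peroxide escaping outward may then imitate the native intermembrane space signal, so agreement in that compartment cannot justify pooling.

**Action:** Keep the groups separate and make matrix roGFP the primary readout. Image the same cells before, during and after hypoxia at fixed laser settings. Divide background-corrected fluorescence at 405 nm excitation by that at 488 nm, then subtract the baseline ratio from the ratio just before reoxygenation. A positive difference means oxidation. Require recovery and a response to 0.1 mM hydrogen peroxide. Repeat across animals, because the reversal has little independent confirmation and its mechanism is inferred.

**Confirmation:** Record NADH autofluorescence with 1 µM rotenone. In empty-vector cells, the drug should raise NADH and prevent a further hypoxic rise. If NDI1 carries the response, that rise will persist.

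**Interpretation:** Reversible matrix oxidation restricted to the NDI1 group shows altered ROS compartmentalization. That group is not a neutral control.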